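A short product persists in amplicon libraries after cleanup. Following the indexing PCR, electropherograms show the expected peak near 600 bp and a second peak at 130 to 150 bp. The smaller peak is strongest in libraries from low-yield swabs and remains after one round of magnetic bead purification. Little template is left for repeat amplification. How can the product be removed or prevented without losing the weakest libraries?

This is almost certainly indexed primer dimer, which thrives when template is scarce. Pool before cleaning again, so that stronger libraries act as carrier for weak ones.

1. Pool by molarity of the 600 bp peak, since total DNA includes dimer. Keep half of each library back.
2. Clean the pool with 0.7x beads, twice if necessary. Check the trace, aiming for under about 0.5% dimer, because it clusters preferentially.
3. If it persists, gel purify the pool's 600 bp band, accepting lower recovery.
4. If yield falls short, reamplify the purified material for four to six cycles with P5 and P7 primers, which uses no original template.

For future batches, use a hot-start polymerase, try halving the first-round primers, and clean at 0.8x before indexing.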